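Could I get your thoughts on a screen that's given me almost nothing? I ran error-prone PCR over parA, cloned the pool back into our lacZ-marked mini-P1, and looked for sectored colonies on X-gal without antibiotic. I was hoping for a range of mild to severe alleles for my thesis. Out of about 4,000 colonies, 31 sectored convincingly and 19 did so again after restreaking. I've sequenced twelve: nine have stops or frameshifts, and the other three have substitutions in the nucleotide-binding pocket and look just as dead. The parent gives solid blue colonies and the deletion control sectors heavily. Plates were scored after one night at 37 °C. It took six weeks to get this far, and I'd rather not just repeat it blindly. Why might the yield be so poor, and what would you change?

Your screen probably detects only near-nulls. Even a dead par system loses just a few percent per generation, so mild alleles look solid blue overnight. Light mutagenesis or parental vector carryover could also contribute.

First sequence 15 unselected clones, looking for one to three mutations per gene. If most are wild type, repeat the PCR with less template and use DpnI and gel-purified vector.

Otherwise, keep the library. Passage a few hundred clones in 96-well plates without antibiotic for 50 generations (five 1:1,000 transfers), alongside both controls, then plate on X-gal and score the white fraction. Confirm hits by retransformation.

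Meanwhile, test the twelve that failed restreaking this way, since they may be your mild alleles. If intermediates remain scarce, make conservative substitutions around the nucleotide pocket, or supply mutagenised parAB from a separate low-copy plasmid to a parS-only reporter. Separating genes from centromere exposes weak alleles in mini-F and may in P1, but first check that wild type stays solid blue.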